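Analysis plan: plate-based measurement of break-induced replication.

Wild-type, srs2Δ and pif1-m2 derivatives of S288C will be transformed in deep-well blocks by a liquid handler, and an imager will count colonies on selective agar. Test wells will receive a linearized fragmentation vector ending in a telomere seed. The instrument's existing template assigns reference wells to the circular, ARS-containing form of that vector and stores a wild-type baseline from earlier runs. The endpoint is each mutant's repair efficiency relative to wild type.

Reference wells for every genotype will instead receive a seed-free CEN/ARS plasmid with the same marker. Seed-bearing circles can fail to transform pif1-m2 despite needing no repair, so the template could return undefined or inflated efficiencies. Because this is documented for only one vector, a pilot will include both circles.

Efficiency will equal test colonies divided by seed-free colonies, using equal DNA amounts and one competent preparation, with counts corrected for fractions plated. The stored baseline will be replaced by concurrent wild-type measurements in at least three independent runs, because a different reference shifts every ratio.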